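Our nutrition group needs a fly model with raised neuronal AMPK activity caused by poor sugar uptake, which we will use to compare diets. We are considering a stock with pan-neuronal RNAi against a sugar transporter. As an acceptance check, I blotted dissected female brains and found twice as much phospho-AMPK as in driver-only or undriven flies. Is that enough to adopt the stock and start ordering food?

Hold the order, because the doubling may have nothing to do with sugar. In male heads, neuronal hairpins can increase phospho-AMPK about two- to threefold without targeting anything. That evidence is limited, and female brains need their own check.

Express a matched luciferase hairpin with your driver, rear those flies with the others, and run the brains on shared gels. Luciferase divided by driver-only estimates the artifact. Transporter knockdown divided by luciferase, tested with a confidence interval, estimates the effect you want. Neither your existing controls nor another transporter hairpin can replace that comparison.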